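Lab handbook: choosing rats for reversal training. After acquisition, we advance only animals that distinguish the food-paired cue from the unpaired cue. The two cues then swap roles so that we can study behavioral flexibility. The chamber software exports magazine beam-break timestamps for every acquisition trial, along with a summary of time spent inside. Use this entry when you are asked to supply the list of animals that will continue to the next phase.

These records arise from waiting, repeated checking and prompt arrival, which rats favor differently. Selecting on time alone discards real learners.

1. Extract each trial's entries, time and cue duration minus latency, to cover every style.
2. Z-score each within each rat, pooling cues and sessions to preserve their differences.
3. Compute each rat's own first principal component, oriented toward approach, so the weights reflect its behavior.
4. Report cue curves for this score and all three measures, because the component can follow drift.
5. Exclude a rat only when none shows discrimination, since any one may reveal learning.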